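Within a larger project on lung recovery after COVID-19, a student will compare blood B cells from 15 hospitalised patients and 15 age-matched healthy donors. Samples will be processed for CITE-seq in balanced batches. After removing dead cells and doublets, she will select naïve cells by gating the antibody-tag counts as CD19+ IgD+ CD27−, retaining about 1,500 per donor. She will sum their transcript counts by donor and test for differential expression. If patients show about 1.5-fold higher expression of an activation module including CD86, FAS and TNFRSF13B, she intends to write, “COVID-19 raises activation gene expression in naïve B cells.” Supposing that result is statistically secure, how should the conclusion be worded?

It helps to start with what each donor's number contains. It is the sum of transcripts from about 1,500 cells that passed a gate. That sum can rise because the typical cell makes more of those transcripts, or because the gate now holds more cells of a kind that always made plenty. The proposed sentence will be read as claiming the first.

Several ordinary worries are already handled. Balanced batches keep processing from masquerading as disease, doublet removal limits stray transcripts from attached cells, and summing by donor correctly treats people as the replicates. None of these steps, however, makes the gate contain the same mixture in both groups.

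CD19+ IgD+ CD27− cells include resting naïve cells, but also transitional cells, some memory cells lacking CD27, and CD11c-high, CD21-low cells often called activated naïve or atypical. Severe infection can shift these proportions, and CD86, FAS and TNFRSF13B are just the genes that memory-like and atypical cells tend to express. Results are mixed, however, on how many memory cells this gate admits. Suppose such cells express the module at ten times the resting level. Increasing their share from 2% to 9% moves the average from 1.18 to 1.81, about 1.5-fold, with no change in any resting cell. A secure statistical result cannot tell these explanations apart.

Fortunately, she will still have the individual cells, so she can examine the mixture without new samples. The word “raises” also goes beyond the design, since hospitalised patients differ from healthy donors in treatment and general illness as well as infection.

She should write, “Activation-module expression was about 1.5-fold higher in the CD19+ IgD+ CD27− B-cell pool of hospitalised COVID-19 patients than in healthy donors, which may reflect a different mixture of cells within this gate.” That explanation is a substantial risk, though unproven. Before claiming a change in naïve cells themselves, she should compare subset proportions and expression within resting naïve cells, donor by donor.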